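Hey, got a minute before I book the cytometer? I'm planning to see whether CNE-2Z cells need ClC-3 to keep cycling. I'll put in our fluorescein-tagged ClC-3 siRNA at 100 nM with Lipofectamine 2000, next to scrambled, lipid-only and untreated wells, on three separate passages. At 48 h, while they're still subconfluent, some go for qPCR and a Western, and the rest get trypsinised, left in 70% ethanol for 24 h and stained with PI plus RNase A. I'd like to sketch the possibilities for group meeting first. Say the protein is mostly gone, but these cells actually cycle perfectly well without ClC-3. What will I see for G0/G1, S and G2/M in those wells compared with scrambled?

Scrambled shares the lipid and RNA load with your knockdown wells, so those stresses should largely cancel. Sequence effects won't, because each siRNA represses its own set of partly matching transcripts, and 100 nM encourages that. To change your histogram, though, this particular sequence must suppress cycle-relevant genes enough to move several percent of cells between phases. That is a credible possibility, and three passages would simply reproduce it, but it isn't the default outcome for any given siRNA.

The fluorescein may also differ if your scrambled is untagged. Its emission tails into the PI channel, but whatever survives ethanol, washing and RNase should be faint beside stained nuclear DNA. It is unlikely to move cells between fitted peaks, and a transfected tube without PI will confirm that.

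So sketch essentially overlapping profiles, with G0/G1, S and G2/M matching scrambled within passage-to-passage scatter, despite the reduced mRNA and protein. Both may show slightly more G0/G1 and less S than untreated cells because of transfection stress. If you do see a shift, reproduce it with an independent siRNA at a lower dose, or rescue it with siRNA-resistant ClC-3, before attributing it to the channel.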